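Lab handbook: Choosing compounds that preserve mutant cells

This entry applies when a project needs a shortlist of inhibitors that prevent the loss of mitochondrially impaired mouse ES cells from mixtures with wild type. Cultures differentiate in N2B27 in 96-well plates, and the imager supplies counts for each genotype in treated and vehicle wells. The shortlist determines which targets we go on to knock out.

1. Optimise sparse seeding before testing any compound. Try 10,000, 20,000 and 40,000 total cells/cm². Fuller wells offer more cells to count, but can protect mutants and leave nothing to rescue. Reports from other groups conflict, so always run this pilot.
2. Renew a set volume of medium daily, with roughly 0.2 mM L-proline. Killing requires proline to repress the mutants' ATF4 survival response, and dense cultures probably consume the supply.
3. Include monocultures at equal total density for every treatment, because drugs can alter growth directly.
4. On days three and four, calculate elimination as 1 − (mutant fold growth in mixture / mutant fold growth alone), where fold growth is final over seeded number. Screen at the density giving the highest vehicle score with healthy monocultures, since it leaves most room for rescue.
5. Use 20 nM halofuginone as a rescue control, because it activates the starvation response.
6. Shortlist compounds that reproducibly lower elimination without harming either monoculture. Check ATF4 before assigning targets, since a hit may merely mimic amino acid shortage.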